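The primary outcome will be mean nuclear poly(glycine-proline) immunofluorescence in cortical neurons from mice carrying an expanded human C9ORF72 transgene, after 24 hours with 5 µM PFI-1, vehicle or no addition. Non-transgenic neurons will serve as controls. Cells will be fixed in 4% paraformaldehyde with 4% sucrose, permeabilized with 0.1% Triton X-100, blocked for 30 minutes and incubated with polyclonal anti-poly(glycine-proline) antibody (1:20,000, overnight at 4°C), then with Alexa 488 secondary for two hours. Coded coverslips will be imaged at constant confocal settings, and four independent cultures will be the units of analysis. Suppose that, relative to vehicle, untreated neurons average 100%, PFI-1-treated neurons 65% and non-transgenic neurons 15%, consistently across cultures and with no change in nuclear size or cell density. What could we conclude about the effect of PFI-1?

The interpretation depends on how much of the nuclear fluorescence belongs to the repeat protein. Polyclonal antibodies can bind unrelated material in fixed neurons, and autofluorescence and secondary antibody add further background. The non-transgenic neurons measure all of these together, because they undergo the same staining but lack the expanded repeat. Their signal is 15% of the vehicle value, leaving about 85 percentage points that depend on the transgene.

PFI-1 lowers the signal by 35 points. Even if it abolished all the background, that would explain only 15 of them. Nonspecific staining could account for the result only if it were much higher in transgenic neurons and also selectively reduced by the drug, and nothing here suggests that. Subtracting the background gives 50 for treated neurons against 85 for vehicle, a reduction of about 41%.

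A second possibility is that treatment changes which cells are measured or how concentrated their signal is. Swollen nuclei could dilute the fluorescence, or the brightest neurons could die. A fall of this size would require appreciable swelling or cell loss, and unchanged nuclear size and density argue against both. The agreement between untreated and vehicle cultures also shows that the solvent has no meaningful effect on the readout.

The supported conclusion is that 5 µM PFI-1 for 24 hours reduces nuclear poly(glycine-proline) immunoreactivity in these neurons by 35% overall, or roughly 40% after background correction, consistently across four cultures. The likeliest reading is a real decrease in nuclear poly(glycine-proline). Whether this reflects reduced production, faster clearance or movement out of the nucleus, and whether it benefits the neurons, are separate questions that this measurement does not settle.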